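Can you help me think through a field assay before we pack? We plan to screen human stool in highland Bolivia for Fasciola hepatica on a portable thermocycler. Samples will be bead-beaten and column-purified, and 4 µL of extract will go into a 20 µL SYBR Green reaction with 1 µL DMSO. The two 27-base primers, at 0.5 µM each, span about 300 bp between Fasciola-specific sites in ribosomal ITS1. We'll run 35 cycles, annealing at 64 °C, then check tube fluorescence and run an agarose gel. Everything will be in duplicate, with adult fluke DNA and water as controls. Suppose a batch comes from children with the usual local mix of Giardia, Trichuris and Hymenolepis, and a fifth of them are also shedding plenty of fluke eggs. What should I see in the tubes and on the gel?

If I imagine coming home with wrong results despite good controls, I look first at what stool contains that fluke DNA and water lack. Other parasites' ribosomal DNA is one candidate. However, ITS1 diverges greatly between groups, and Giardia, a nematode and a tapeworm are all distant from Fasciola. Both 27-base primers would have to bind at 64 °C, facing each other about 300 bp apart, to mimic the product. The 5% DMSO tends to tighten stringency further, so I consider that very unlikely.

Next I think about SYBR Green binding the stool DNA itself. Four microlitres might bring in roughly tens of nanograms, sometimes more, against a few hundred nanograms of product in a strong reaction. Negative samples could therefore glow more than water, and an unusually concentrated extract could be ambiguous. A photograph before cycling would reveal that background, and the gel distinguishes it, along with primer dimers, from the real product.

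I could also miss infections through unbroken eggs or inhibitors, neither of which purified fluke DNA tests. But bead-beating and column purification address those problems, and plenty of eggs carrying multicopy ribosomal DNA should leave a wide margin at 35 cycles. Losses would matter more in light infections.

So I expect about a fifth of the samples, those from the egg shedders, to give bright green tubes and a single band near 300 bp in both duplicates, matching the adult fluke control. Children carrying only the other parasites should give dimmer tubes and no such band, and water should be negative, with at most a faint primer-dimer band below 100 bp. An occasional extra positive could be a light infection missed by microscopy. I would pack the assay as planned, include a known negative stool extract as the visual reference, and let the gel settle borderline tubes.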